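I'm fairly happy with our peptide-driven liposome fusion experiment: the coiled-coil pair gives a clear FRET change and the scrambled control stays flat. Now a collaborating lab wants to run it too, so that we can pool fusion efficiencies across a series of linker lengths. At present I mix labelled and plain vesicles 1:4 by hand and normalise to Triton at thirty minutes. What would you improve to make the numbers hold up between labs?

I'd replace Triton as your 100% reference with a mock-fused vesicle standard. Detergent changes the brightness of dyes such as NBD, and the result depends on its concentration and the instrument. For your 1:4 mixture, make vesicles with one fifth of the dye density and measure them at the same total lipid and peptide concentrations. Set zero with labelled plus plain vesicles without peptide. Intermediate dye dilutions give you a calibration curve, which is worthwhile because FRET isn't linear with dilution. Keep Triton as a loading check and a link to your old data.

Next, standardise the material. Share one peptide lot and one set of dried lipid films, measure peptide concentration by absorbance if it has a chromophore, and check lipid by phosphate assay after extrusion. Agree on vesicle size, checked by DLS, and on buffer, vesicle age and how the peptide is added. Reasonable defaults are 100 nm vesicles, 0.1 mM lipid, 1 mol% peptide and a thermostatted 25 °C, but keep whatever already works. Check incorporation for each linker, since differences there can masquerade as a length effect.

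Hand mixing is fine if the reaction takes minutes, provided you stir and fix the delay before the first reading. Use an injector or stopped flow if much of the rise occurs in the first ten seconds. Record whole traces and analyse them with one script, reporting initial rate as well as the thirty-minute value, because endpoints can hide differences between fast linkers.

Have both labs run every linker, with three independent vesicle preps each and the same reference linker and scrambled control every day. Splitting the series would confound linker with lab. Pool values relative to the reference, keeping lab as a factor in the analysis. First, though, swap one batch of vesicles and measure it on the same day to expose instrument differences.

Finally, call the number lipid-mixing efficiency unless you confirm it with a content assay, such as sulforhodamine B dequenching with a leakage control, on your best and worst linkers.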